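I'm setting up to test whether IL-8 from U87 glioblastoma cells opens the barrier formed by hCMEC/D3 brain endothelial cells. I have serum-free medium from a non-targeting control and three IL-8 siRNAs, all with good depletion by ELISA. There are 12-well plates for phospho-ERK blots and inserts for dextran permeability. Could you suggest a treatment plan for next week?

Find the working dilution before comparing your siRNAs. Glioblastoma medium can be so strong that knockdown changes nothing when it is used neat, probably because residual IL-8 and factors such as Gro-α and VEGF saturate the response.

Start at 1:20, which is 50 µL conditioned medium plus 950 µL serum-free medium per well. Bracket this with control medium at full strength, 1:5, 1:50 and 1:100, and go further if needed. The 1:20 figure rests on one cell pairing and shifts with culture conditions, so trust your own curve. For each assay, commit to a dilution just under the plateau and comfortably above baseline.

In fresh replicates, dilute all four media identically, warm them, and completely replace the starvation medium. Lyse at 5 minutes for phospho-ERK, expecting only a partial reduction. Measure passage of 40 kDa FITC-dextran (1 mg/mL) after about an hour.

Confirm specificity by restoring IL-8 to its level in diluted control medium, and compare with a neutralising antibody and CXCR2 blockade (200 nM SB225002, 45 minutes beforehand). Report diluted and neat results together, since contributing at one dose does not prove necessity at full strength.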